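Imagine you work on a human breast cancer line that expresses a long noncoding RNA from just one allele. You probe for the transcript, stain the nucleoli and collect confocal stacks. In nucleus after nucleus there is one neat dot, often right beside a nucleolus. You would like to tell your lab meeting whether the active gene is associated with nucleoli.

Show that the dot sits on the gene before you make that claim. RNA can pile up far from either allele and still look beautifully neat. Preserve its signal with tyramide, denature, and run DNA FISH for the locus in another colour. Then measure the three-dimensional distance from dot to nearest allele. If they consistently coincide within your resolution, roughly a micrometre, measure nucleolar distance from that allele's DNA. If many don't, this RNA cannot identify the active copy. For now, you can say only that the RNA lies beside nucleoli.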